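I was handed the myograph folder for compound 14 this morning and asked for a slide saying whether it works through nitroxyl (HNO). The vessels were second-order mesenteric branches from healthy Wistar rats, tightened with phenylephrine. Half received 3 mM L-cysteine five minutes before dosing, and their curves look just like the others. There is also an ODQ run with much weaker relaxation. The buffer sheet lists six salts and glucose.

A slide saying "not HNO" would claim something these baths may have been unable to detect. I see no chelator on that sheet, and without one, cysteine can miss even Angeli's salt in healthy mesenteric vessels. The high dose and short wait don't protect me.

Does ODQ help? No, it blunts both HNO and nitric oxide responses. Nor could I borrow a control from diabetic vessels, where cysteine can work in this same buffer.

So I need new rings, with 26 µM EDTA throughout to restore the inhibition. I'll run compound 14 and Angeli's salt side by side, each with and without the same cysteine pretreatment. The EDTA evidence is narrow, so Angeli's salt must confirm it works here.

I'll calculate control minus cysteine pEC50 and the drop in maximum, with confidence intervals, and accept either as inhibition. If both agents are inhibited, that favours HNO without proving it. If only Angeli's salt is, extracellular HNO looks unlikely. If neither is, my assay failed.

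Today's slide will list the buffer and say "inconclusive".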